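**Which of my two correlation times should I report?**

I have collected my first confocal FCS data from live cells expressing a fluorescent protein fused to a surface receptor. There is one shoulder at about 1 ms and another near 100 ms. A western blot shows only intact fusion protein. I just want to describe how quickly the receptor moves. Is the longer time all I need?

**Best answer:** Record again with the pinhole twice as wide. Diffusion takes longer across a larger volume, whereas blinking keeps nearly the same timing. If your early shoulder shifts later, it probably represents receptor moving on intracellular membranes, which the focus also reaches. Your clean blot cannot exclude that.

In that case, fit a weighted sum of slow 2D and fast 3D diffusion, multiplied by a photophysics factor initialized at 5–10 µs. Report both coefficients using D = w₀²/(4τD), where w₀ is the calibrated lateral focal radius and τD is each diffusion time.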